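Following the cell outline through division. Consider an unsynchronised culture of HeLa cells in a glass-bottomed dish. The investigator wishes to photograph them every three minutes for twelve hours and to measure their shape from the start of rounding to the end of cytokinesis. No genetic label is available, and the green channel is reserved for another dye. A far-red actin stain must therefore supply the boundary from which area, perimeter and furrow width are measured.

The actin cortex controls the shape of a cell, so a stain that stabilises actin can alter the boundary it reveals. SiR-actin, the familiar choice, does this. In HeLa cells, 100 nM for six hours can produce aggregates and blebs, while 30 nM gives little signal after two hours. Verapamil, often added to limit dye efflux, can bring on blebbing within an hour. Since circularity equals 4π × area / perimeter², a perimeter lengthened by 10% at constant area lowers it by 17%.

The remedy is SiR-XActin, a distinct probe that binds roughly a hundredfold more weakly, labels evenly and perturbs actin less.

1. Add SiR-XActin to the culture medium at 0.5–1 µM, beginning with 1 µM for dividing HeLa cells. Do not add verapamil.
2. Incubate for about two hours at 37°C.
3. Image without washing, and supplement any replacement medium with probe. The signal is quickly lost on washing but can last over a day while probe is present.
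4. Before collecting data, pilot the whole exposure, here fourteen hours, alongside solvent-only dishes. Select the lowest dose that outlines most of the cells seen in transmitted light.
5. Compare circularity and blebbing between stained and control cells in transmitted light, and search the fluorescence images for aggregates and thickened fibres.

Brief blebbing at the poles in anaphase is normal. Blebbing throughout rounding, or in many interphase cells, suggests an artefact. Punctual division does not clear a stain, because shape can be distorted with little delay to mitosis.

The pilot matters because the evidence comes from the probe's developers, the shape effects are mostly qualitative descriptions, and the bias in circularity is inferred from geometry. Responses also vary between cell types, and XActin bearing other fluorophores may still benefit from verapamil. For fixed specimens, SiR-actin remains suitable, being brighter and resistant to washing.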